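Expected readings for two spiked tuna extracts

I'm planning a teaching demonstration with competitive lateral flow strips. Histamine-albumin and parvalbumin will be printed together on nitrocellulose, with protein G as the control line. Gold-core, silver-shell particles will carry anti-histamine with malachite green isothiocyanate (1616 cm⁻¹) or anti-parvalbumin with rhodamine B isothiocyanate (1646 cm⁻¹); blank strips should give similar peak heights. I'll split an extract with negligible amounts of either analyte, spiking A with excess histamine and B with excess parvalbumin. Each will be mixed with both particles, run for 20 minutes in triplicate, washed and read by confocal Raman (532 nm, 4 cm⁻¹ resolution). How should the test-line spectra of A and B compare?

Competitive strips normally rely on each analyte having its own line, because colour alone cannot tell you which particle was captured. Your shared line moves that job to the spectra, so the question is whether one dye could hide the other. The marker bands are 30 cm⁻¹ apart, well beyond your 4 cm⁻¹ resolution and more than their typical widths of roughly 10–20 cm⁻¹. Rhodamine is favoured by resonance at 532 nm and can fluoresce, but silver shells enhance well at this wavelength, the metal quenches bound dye, and washing removes loose material. Your similar blank peak heights already allow for these differences. Some overlap may leave a shoulder, but it should not disguise the loss of a main peak.

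The format also relies on free analyte occupying the antibody in the sample matrix. Tuna is rich in free histidine, and antibodies raised against histamine conjugates can bind free histamine less strongly than the printed conjugate. Histidine would have to cross-react enough to empty the histamine signal in both portions, which is unlikely with a selective antibody, since its carboxyl group makes it a substantially different ligand. Weaker binding to free histamine mainly affects sensitivity, which your excess spike should overcome. An unspiked extract strip, showing both peaks, makes a useful reference for the class.

You should see complementary spectra, with each spike suppressing its own reporter. In A, histamine blocks the malachite green particles, so 1616 cm⁻¹ will be weak or absent while the rhodamine peak at 1646 cm⁻¹ stays near its blank height. In B, parvalbumin blocks the rhodamine particles, so 1646 cm⁻¹ will be weak or absent while 1616 cm⁻¹ remains strong. Both test lines will still be visible and may look much alike by eye, and the protein G line should develop on both.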